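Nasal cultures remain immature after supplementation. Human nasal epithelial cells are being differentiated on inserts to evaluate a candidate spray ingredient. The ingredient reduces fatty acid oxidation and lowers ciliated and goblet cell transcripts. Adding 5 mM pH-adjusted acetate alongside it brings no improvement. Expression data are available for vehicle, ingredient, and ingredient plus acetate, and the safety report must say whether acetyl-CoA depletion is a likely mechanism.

A report that dismisses depletion now could discard the true mechanism. Acetate at this dose can itself keep airway cells immature, concealing any rescue. Showing that acetyl-CoA increased would leave that ambiguity intact. Support for this effect is limited and laboratories differ, so test your nasal cells directly.

First, repeat all groups with an acetate-only arm and a day 0 baseline. Use at least three independent cultures with equal pH and sodium.

Next, average log expression for vehicle (V), ingredient (I), acetate (S), and combination (B). Compare recovery, (B − I)/(V − I), with its approximate ceiling, (S − I)/(V − I). When the ceiling is close to zero, record the rescue as uninformative and reduce the acetate. Measure metabolites only once you have a harmless dose, if one exists.

Finally, leave out the ingredient and block SLC25A1 or ATP citrate lyase throughout differentiation. Healthy but poorly ciliated cultures are consistent with a cytosolic shortage. Accept a negative only after verifying reduced histone acetylation and trying knockdown or BMS-303141, since ACSS2 can maintain the supply.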